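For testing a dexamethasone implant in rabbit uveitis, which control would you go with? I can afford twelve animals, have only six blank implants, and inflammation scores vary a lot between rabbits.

I'd use the blanks: six rabbits with dexamethasone and six with a blank implant, one study eye each. Insertion and the polymer can both affect inflammation, and blanks control for both. A third group would spread twelve animals too thinly.

Fellow-eye controls are tempting with that variability, but six blanks give you only six pairs, systemically absorbed steroid can dampen the other eye, and bilateral uveitis is harder to justify for welfare.

Handle the variation through allocation instead. If you treat established disease, score just before implantation, rank the rabbits and randomise within consecutive pairs. If implants must go in first, match on the response to an earlier challenge where the model allows, or otherwise on sex and weight. Induce each pair on the same day with the same antigen batch, and set any minimum severity for entry beforehand.

Have two masked observers score at fixed times, and choose one primary outcome, such as area under the vitreous haze curve, adjusted for pretreatment score. Aqueous protein is a useful objective backup.

Six per group gives 80% power only for a difference of about 1.8 standard deviations, which is plausible for dexamethasone but too coarse for subtle effects. If you damage a blank, substitute a sham insertion and check the analysis with and without that rabbit. Practise on cadaver eyes first, since you have no spares.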